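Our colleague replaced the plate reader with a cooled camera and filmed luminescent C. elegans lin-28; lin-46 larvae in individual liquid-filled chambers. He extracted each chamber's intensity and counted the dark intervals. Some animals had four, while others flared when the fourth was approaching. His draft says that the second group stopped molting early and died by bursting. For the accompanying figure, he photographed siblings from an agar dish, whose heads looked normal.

Retrieve the animals from the flaring chambers and inspect their heads, repeating the recording if necessary. With a camera, as with a plate reader, a flare replacing a dark interval can mark unsuccessful shedding of the pharyngeal cuticle. The photographs cannot exclude this, because these mutants look normal on agar.

Compare flaring and four-interval animals under Nomarski optics, checking for cuticle caught at the mouth plug and for vulval extrusion. Wherever shedding failure is confirmed, the draft should report a defective fourth molt. The flare alone does not establish death.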